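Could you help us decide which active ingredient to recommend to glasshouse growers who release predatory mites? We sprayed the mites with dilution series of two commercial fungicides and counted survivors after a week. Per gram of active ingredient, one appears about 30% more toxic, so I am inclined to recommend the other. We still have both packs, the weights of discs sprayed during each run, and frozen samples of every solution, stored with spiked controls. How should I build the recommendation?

Your ranking could reverse if either pack differs from its label. Contents may run from about a quarter low to over a third high, although the evidence is sparse and only analysis will tell you about yours. Have three portions per pack assayed chromatographically against certified standards. Analyse the frozen solutions as well, using the spiked controls to check storage losses. Convert your disc weights to L/ha and multiply by each measured concentration in g/L to obtain g/ha. Refit both curves on those rates, then compare each with its field rate before advising growers.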